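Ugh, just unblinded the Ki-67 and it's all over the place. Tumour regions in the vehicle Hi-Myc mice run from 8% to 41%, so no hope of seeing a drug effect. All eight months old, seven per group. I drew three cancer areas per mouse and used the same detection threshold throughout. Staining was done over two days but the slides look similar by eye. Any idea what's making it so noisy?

My best bet is that your cancer areas mix different lesions and lobes. At eight months, Hi-Myc prostates contain both PIN and invasive carcinoma, and three hand-picked areas can easily misrepresent a mouse. First plot every region by mouse, coloured by staining day. Scatter within mice suggests sampling, while separation by day suggests staining.

- If it's sampling, have someone blinded, ideally a pathologist, classify the lesions on adjacent H&E, adding smooth muscle actin and keratin 5 or p63 where invasion is doubtful. Cribriform PIN often loses its muscle while keeping some basal cells, so count only infiltrating glands with no basal cells as definite carcinoma. Score PIN, cribriform PIN, microinvasion and carcinoma separately within each lobe, using all the lesional epithelium or at least 1,000 to 2,000 systematically sampled cells.
- If it's staining, a fixed threshold can magnify differences you can't see. Calibrate each batch against shared control tissue, or restain spare sections in one run. Weak staining in tissue centres suggests uneven fixation.
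- If neither fits, check the detection overlays for merged nuclei, stroma and lymphocytes. Hand count about 500 cells in the highest and lowest regions, and adjust segmentation if the counts disagree.

Since you're unblinded, fix the rules first, recode both groups and report the reanalysis. Use one value per mouse for each lesion type. If the spread persists, it's probably biological, and seven per group will only reveal a large effect. Report the confidence interval and look at lobe weights, lesion area and cleaved caspase-3 for supporting evidence.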